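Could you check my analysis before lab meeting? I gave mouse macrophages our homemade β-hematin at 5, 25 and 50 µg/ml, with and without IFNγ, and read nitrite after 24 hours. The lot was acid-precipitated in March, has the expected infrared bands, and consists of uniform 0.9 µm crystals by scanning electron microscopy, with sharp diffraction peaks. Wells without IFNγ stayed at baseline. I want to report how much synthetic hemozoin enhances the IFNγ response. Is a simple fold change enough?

Yes, it is. I would hesitate if loosely controlled synthesis had left you with clumped nanocrystals, which are more potent per microgram and can roughly triple IFNγ-induced nitric oxide where parasite-sized crystals double it. Your uniform 0.9 µm crystals are already parasite-sized, so that source of inflation is absent.

At each dose, divide nitrite with crystals plus IFNγ by nitrite with IFNγ alone. Do this within each independent experiment, then plot the mean and spread. Label the result as the response to synthetic hemozoin, state the crystal size, and present it as planned.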